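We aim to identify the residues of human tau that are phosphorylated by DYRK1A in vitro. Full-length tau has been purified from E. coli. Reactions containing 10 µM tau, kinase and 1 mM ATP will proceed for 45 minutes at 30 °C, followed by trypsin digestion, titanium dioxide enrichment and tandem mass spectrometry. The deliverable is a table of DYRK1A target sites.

Conventionally, every confident site is credited to the kinase, yet bacterially expressed substrate can supply sites of its own, perhaps half the total. Findings differ between laboratories, so we will test our tau. Because this background surfaces sporadically, three tau-plus-ATP controls from the same batch will accompany three DYRK1A reactions through identical digestion, enrichment and measurement, with controls run first. We will extract each site's peak area from all runs and normalise to β-casein added before digestion. Only reproducible increases over controls, exceeding replicate scatter, will be attributed to DYRK1A.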